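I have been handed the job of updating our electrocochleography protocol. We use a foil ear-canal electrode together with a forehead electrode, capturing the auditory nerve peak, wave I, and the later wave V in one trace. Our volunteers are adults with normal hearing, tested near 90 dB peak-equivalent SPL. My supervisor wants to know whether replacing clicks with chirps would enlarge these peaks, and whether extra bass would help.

My first thought is that more bass gives the chirp more delay to fix. But I need to consider what happens within one cochlear place. At this intensity, bass also stimulates the base. With a click, it lands alongside the local high frequencies. With a chirp, it comes early, which probably explains why basal responses shrink. Moving the electrode closer will not change that.

A pink tilt should therefore cost me more at the base, perhaps a third of the top band, without buying any extra percentage at the apex. I expect white to help wave V substantially and wave I somewhat. Pink should help wave V less and wave I barely at all.

Rearranging our old click traces would hide this cost, so I need real chirp recordings.

First, I will build white and pink pairs, keeping energy and magnitude spectrum identical within each. The chirps will offset 4.54 × f^(−0.436) ms of delay, where f is in kHz.

Second, I will run everything at our working level, without noise and with same-spectrum maskers highpassed at 0.5, 1, 2, 4 and 8 kHz. Differences between successive recordings give me the bands.

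Third, I will line up click and chirp in each band and take rectified areas, starting with 2–5 ms for wave I and 5–9 ms for wave V.

Fourth, I will calculate 100 × (chirp − click)/click, resampling volunteers for intervals. Basal values below zero would show something opposing synchronization, and the bands together should explain my unmasked traces.

If wave I disappoints, I should resist changing the sweep unless the I–V interval declines steadily with frequency and aligning on mean wave-I latencies beats aligning on wave V. Personalized alignment needs held-out trials, because I could be lining up noise.

My expected sizes are only weakly established, and I will not extend them to threshold testing or hearing loss.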